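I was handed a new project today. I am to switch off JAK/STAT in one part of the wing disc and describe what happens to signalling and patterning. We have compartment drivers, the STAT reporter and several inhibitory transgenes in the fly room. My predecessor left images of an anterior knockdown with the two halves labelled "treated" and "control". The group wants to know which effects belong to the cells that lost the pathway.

Before trusting those labels, I should think about what the silenced cells secrete. This pathway turns down expression of its own ligand, Upd. If I remove Stat92E or Dome, the anterior makes more Upd while becoming unable to answer it. The posterior can still answer. So the half labelled "control" is probably signalling above normal.

That makes the transgene my biggest decision. Either RNAi lets the surplus travel. Dominant-negative Dome, with its intracellular domain deleted, holds on to it. I'll use that for the local question and accept a possibly milder block, keeping RNAi to examine effects on neighbours.

Next I need a real baseline. I'll dissect matched larvae without an inhibitor and divide each compartment's reporter intensity by that of the same compartment in those animals. Otherwise I would define the posterior as normal and count its gain as extra knockdown.

How will I know ligand is responsible? I'll run upd in situs through the third instar, watching for strong expression that fails to settle into the usual five hinge spots. I'll also see whether stat92E mutant clones keep upd on in the pouch, which avoids relying on hairpins. Then I'll check the untargeted side for weakened mirror and misplaced Nubbin, since the excess can be enough to specify wing.

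For causation, I'll put the trap into the dome knockdown, choosing a hairpin directed at the part the trap lacks. Any extra wings ought to disappear. I wouldn't expect removing Wingless to suppress the ones from stat92E RNAi.

Could I flip the design as a control? No, because posterior cells need the pathway to withstand Engrailed. Their compartment would collapse, and dIAP1 or Cyclin A would only partly restore it.

I can predict the direction of the neighbour effect, but its magnitude and reach need measuring. I also mustn't claim that Stat92E represses upd directly.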